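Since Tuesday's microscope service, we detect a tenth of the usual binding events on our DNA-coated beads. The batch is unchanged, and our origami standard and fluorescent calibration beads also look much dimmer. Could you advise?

The service has most likely left you with less excitation at the sample or less light reaching the camera. The calibration beads do not depend on DNA binding, so their dimming points to the microscope. Binding is probably normal, with most events now falling below your detection threshold.

First compare the metadata of an old and a new movie for exposure, binning, gain, bit depth, laser setting and filter selection, since software defaults are sometimes restored. If those match, check these causes in order:

- The illumination angle or alignment may have shifted. Saved TIRF positions can be wrong after a service, and too shallow a field misses most of a bead. Image the calibration beads while sweeping from epifluorescence into TIRF. If the old brightness returns, recalibrate the angle and recenter the beam.
- Laser delivery may be reduced by poor fiber coupling, an attenuator left in or a partly closed aperture. Measure power at the objective with the beam pointing straight up, following your laser safety rules, and compare it with earlier records or the service report. Leave fiber realignment to the engineer.
- The detection path may contain a wrong or badly seated filter cube, a beam splitter or an analyzer. Suspect this if excitation power is normal. Dim transmitted-light images at your old settings would support it.
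- The objective may be dirty or its correction collar may have moved. This makes spots broader as well as dimmer. Clean it, apply fresh oil and reset the collar, and check that no cylindrical lens was left in.

If you cannot restore the signal within an hour, ask for a return visit and send before-and-after calibration images with your power readings. Keep the bead batch, and avoid compensating with more imager or a lower threshold, because the counts would no longer be comparable.

Resume once the origami's photons per localization and event rate are back to normal, and repeat any measurements made since Tuesday.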